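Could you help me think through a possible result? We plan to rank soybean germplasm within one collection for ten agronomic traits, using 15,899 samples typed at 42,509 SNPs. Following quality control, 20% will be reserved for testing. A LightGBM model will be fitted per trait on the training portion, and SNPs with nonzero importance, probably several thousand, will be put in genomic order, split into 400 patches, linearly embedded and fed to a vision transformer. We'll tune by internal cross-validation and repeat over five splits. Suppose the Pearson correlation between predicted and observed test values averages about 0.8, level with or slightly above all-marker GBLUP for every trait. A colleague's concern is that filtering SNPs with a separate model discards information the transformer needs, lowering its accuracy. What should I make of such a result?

Filtering could discard useful information, because LightGBM may ignore SNPs with tiny effects or effects that appear only in combination. However, soybean is inbred and has extensive linkage disequilibrium, so several thousand retained markers should tag much of what was removed. The comparison also tests the concern: GBLUP uses every marker, yet does no better for any trait. A large loss would have to be offset by a similarly large transformer advantage in all ten traits, which is unlikely.

Selection could instead inflate accuracy if it saw the test phenotypes. Here it uses only training data, so the test correlations remain valid when it is refitted for each split. Relatives shared across the split also make prediction easier, but they help both models and suit the aim of ranking within this collection.

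The result should be read as good within-collection prediction, comparable to GBLUP, with no sign of a practically important cost from filtering. It does not prove that nothing was lost, which would require an unfiltered transformer for comparison, or that a slight lead over GBLUP is meaningful. Using the pipeline for the planned ranking is reasonable.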